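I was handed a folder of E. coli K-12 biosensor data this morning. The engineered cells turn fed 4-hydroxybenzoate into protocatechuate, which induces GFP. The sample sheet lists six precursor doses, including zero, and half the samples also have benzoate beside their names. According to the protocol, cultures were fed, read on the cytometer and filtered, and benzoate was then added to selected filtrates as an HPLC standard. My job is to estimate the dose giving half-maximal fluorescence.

Do I need to treat the benzoate samples separately? I would if the cells had encountered both compounds, because a co-substrate can boost a precursor's signal even when it cannot become the ligand. But the benzoate went into filtrates after fluorescence had been recorded. Every culture experienced a single feed.

I will therefore analyze all the samples as an ordinary titration. I'll subtract the zero-dose mean, fit a Hill curve to each biological replicate, confirm that the curves reach a plateau, and report the average midpoint with its uncertainty.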